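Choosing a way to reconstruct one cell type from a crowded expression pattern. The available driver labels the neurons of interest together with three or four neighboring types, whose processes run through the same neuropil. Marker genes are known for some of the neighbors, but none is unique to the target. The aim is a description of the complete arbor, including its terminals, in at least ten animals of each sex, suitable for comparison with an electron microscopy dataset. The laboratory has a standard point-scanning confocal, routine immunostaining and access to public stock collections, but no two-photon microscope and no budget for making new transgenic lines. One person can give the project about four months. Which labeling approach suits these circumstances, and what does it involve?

Use MultiColor FlpOut (MCFO) with your existing driver. It labels a few random cells in different colors, so you can identify the target by shape without a unique marker, and the stocks are available from Bloomington.

Cross the driver to MCFO-1 and heat shock young adults at 37°C, testing about 5, 10 and 20 minutes to find a dose that gives isolated cells. Dissect three to five days later. Stain for HA, V5 and FLAG, or use two tags plus nc82 if you have only three channels. Screen at 20x, then image good cells at 40x or 63x oil with steps of about 0.3 to 0.5 µm.

Trace in SNT, register to JRC2018 using nc82, and compare with the EM neurons using NBLAST. Expect to miss some of the finest twigs, and check which sex the EM volume represents.

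Allow a month for stocks and the pilot, two for collection and one for analysis. Budget for perhaps 50 to 100 brains per sex, adjusting to the pilot's hit rate.

Search NeuronBridge first, since an existing split-GAL4 line would save most of the screening. If neighbors dominate your labeling, an available GAL80 line for one of their markers can improve the yield, provided it spares the target. GAL80 can leave whole cell types labeled even though they express that marker, so keep every neighbor as a candidate until counterstained brains show it is silenced, or you may credit its branches to the target. MARCM is worth the extra work mainly if birth order matters.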